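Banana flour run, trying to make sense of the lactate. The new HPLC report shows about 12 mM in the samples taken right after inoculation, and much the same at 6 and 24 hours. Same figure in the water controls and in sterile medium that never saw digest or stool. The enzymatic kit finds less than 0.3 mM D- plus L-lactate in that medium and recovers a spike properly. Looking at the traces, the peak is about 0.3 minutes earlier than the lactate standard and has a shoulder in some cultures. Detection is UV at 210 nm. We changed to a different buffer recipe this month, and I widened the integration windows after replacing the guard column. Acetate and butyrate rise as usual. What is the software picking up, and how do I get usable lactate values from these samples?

The software is almost certainly integrating a medium component, probably from the new buffer, which your wider window now labels as lactate. Many compounds absorb at 210 nm. The shoulder may be real lactate.

Inject each new ingredient alone, then sterile medium with and without 5 mM lactate. A separate peak or shoulder after spiking confirms the mismatch. Run a fresh standard too, since the guard change can shift retention, and narrow the window around it.

For these samples, use the D/L enzymatic kit on retained supernatants, checking spike recovery in one culture. Reintegrate only where the peaks resolve, and don't subtract 12 mM, because the interferent could swamp small changes or be metabolized. For future runs, restore the old buffer or adjust column temperature and eluent acidity to separate them.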